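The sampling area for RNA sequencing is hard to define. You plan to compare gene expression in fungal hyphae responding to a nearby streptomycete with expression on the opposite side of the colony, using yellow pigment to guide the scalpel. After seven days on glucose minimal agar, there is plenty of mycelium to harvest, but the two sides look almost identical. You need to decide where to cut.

The likely cause is dense growth, which barely responds, perhaps because each cell is underdosed. Cutting by position alone risks comparing two largely uninduced samples.

Regrow the pair on agar lacking added carbon and nitrogen, with each partner on a separate 15 mm plug of its own medium. Harvest the thin yellow hyphae before contact, along with the pale far side. Pool plates for more RNA, since extra feeding would restore the crowding. This remedy is known from only one pairing, so first confirm one-sided colour and an uncoloured fungus-only control.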